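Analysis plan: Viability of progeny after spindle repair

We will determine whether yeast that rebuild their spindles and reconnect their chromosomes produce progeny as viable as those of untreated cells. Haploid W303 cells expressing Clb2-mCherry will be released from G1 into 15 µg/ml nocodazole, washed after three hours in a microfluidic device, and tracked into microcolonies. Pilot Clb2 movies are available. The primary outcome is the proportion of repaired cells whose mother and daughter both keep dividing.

The obvious way to define the repaired group is to include every cell that destroys Clb2 and divides. We will not use that rule, because more than half of such cells may have slipped through an active checkpoint, and their deaths would be blamed on repair. Reattachment can last an hour, and modelling suggests that the arrest grows less stable as it proceeds. Group assignment will therefore rest on Mad2 status when degradation begins.

1. We will add Mad2-GFP and record both reporters from G1, acquiring eleven Mad2 planes at 0.3 µm intervals.
2. Clb2 intensity will be background-subtracted, averaged over mother plus bud, and smoothed. Onset will be the beginning of a sustained decrease.
3. Cells that remain arrested, or lose less than half their signal within 90 minutes, will be tabulated separately.
4. Mad2 stacks will be deconvolved, maximum-projected and passed through a Laplacian-of-Gaussian filter. The cell's highest value will serve as its index.
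5. Cells whose index at onset exceeds 1.1 times the highest G1 index will be classed as slipped, and the remainder as satisfied. Exit time will play no part, although slippers tend to leave earlier.
6. The primary comparison will be between satisfied and untreated cells, with viability after slippage reported alongside. We will repeat it at nearby thresholds.

As a check, we will follow a marked chromosome through nuclear division under the same treatment. Its missegregation frequency p predicts errors in a fraction 1 − (1 − p)^16 of cells, provided all 16 chromosomes behave alike and independently. Agreement with the slipped fraction would support the classification without proving that every slipper missegregates.

Because Mad2 is an indirect marker of attachment and proportions depend on protocol, we will use our own measured fractions. The pilot movies will contribute only APC/C activation times.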